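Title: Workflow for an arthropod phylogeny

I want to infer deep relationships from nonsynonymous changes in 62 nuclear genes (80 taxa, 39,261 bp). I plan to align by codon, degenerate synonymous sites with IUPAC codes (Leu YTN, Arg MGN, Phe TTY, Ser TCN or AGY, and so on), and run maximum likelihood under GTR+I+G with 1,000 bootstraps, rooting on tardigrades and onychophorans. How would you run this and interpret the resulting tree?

My first question is whether the recoding removes only what I intend. YTN includes the phenylalanine codons TTY, and MGN includes the serine codons AGY, so Leu/Phe and Arg/Ser(AGY) differences can be explained without any substitution. Likelihood treats these codes as uncertainty, though, so the main effect is to lose information about two kinds of replacement. To change the tree, those would have to supply much of the evidence for a branch. Across 13,087 codons, with nearly all other replacements still visible, I expect a small loss of resolution rather than strongly supported false groups.

I also wonder whether applying the same coding to every taxon really cancels lineage differences. It removes most synonymous compositional bias, but amino acid composition can still differ, especially in distant, fast-evolving tardigrades, while GTR assumes one equilibrium composition. That matters mainly near the root, and having onychophorans lets me check it.

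Finally, TCN and AGY remain distinct, so a switch between serine classes counts at two positions despite preserving the amino acid. These slow changes can carry useful deep signal, but may raise support on short branches relative to a protein analysis.

I would run the plan as proposed. I would align in frame, trim unreliable regions as whole codons, degenerate and concatenate, then use IQ-TREE or RAxML with GTR+I+G, several independent searches and 1,000 standard bootstraps. I would root on the two outgroups and check that the arthropod root holds without tardigrades. I would read the result as a sound estimate based predominantly on nonsynonymous change, treating bootstraps above roughly 90% as strong, 70–90% as moderate and lower values as unresolved. For a pivotal short branch, masking serines would show how much it depends on them. Branch lengths would describe the recoded matrix rather than total nucleotide divergence.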